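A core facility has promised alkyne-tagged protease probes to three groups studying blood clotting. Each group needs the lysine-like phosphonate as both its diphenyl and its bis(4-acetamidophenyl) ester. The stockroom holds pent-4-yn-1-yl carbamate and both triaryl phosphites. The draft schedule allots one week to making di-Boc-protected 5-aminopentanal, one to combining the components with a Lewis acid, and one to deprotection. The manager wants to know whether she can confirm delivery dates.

Question 1. Can she commit to this schedule?

No. Expect at most 5% from that condensation, possibly because the Lewis acid strips one Boc group, allowing cyclisation.

Question 2. What should replace it?

She should condense 5-azidopentanal, which typically gives 60–70%. Triphenyl phosphite takes copper(II) triflate in dichloromethane, while the acetamidophenyl phosphite takes boron trifluoride etherate in acetonitrile. Potentially explosive azides require small, shielded batches and no distillation.

Question 3. When can she set dates?

She should pilot both esters first, because examples are few. She must also allow about three days for unmasking the amine with polymer-supported triphenylphosphine in wet THF.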